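Pentobarbital overdose is meant to kill a rat humanely while leaving its arteries fit for study. However, one brand can almost abolish the vessel lining's response to flow, whereas another preserves it at the same dose. Additives may be responsible, and the usual viability test notices nothing. In general, matching the named ingredient leaves the rest of a product uncontrolled.

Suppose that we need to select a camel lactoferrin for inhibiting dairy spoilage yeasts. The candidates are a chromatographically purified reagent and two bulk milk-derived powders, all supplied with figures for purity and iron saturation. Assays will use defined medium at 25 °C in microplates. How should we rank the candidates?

Ranking by empty iron sites would be like trusting the barbiturate dose, and could eliminate our best candidate. The hidden variable here may be pieces of the protein itself, which no additive list will show. Among bovine products, intact protein can remain about 16-fold weaker than fragment-rich powder despite holding less iron, probably because of the fragments. Camel products may or may not follow suit, so check as follows.

1. Look for fragments by SDS-PAGE at 2 and 100 μg per lane, even in dialysed material.
2. Keep one portion of each untreated. Deplete another against pH 3 citrate, then water, for a day each. Load a third with ferric nitrilotriacetate at two irons per protein, and dialyse.
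3. Remeasure protein and iron, then assay everything together.
4. Compare depleted portions for the source effect and treatments within products for the iron effect. Reversal by iron does not justify ranking by capacity.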